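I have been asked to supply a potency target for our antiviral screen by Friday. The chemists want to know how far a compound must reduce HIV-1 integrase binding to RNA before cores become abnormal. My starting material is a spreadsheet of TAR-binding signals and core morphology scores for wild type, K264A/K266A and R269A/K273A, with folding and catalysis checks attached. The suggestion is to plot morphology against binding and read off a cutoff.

That cutoff assumes RNA loss alone spoils the cores. But both mutants lose INI1/SMARCB1 binding about as much as RNA binding, because the partners share residues, and the attached checks would miss that. I first need parallel TAR and INI1(183–304) assays, subsaturating and near 100 mM NaCl, scored as (mutant − background)/(wild type − background). If the two values fall together, my horizontal axis could equally represent INI1 loss, and a compound blocking only RNA might meet the target without affecting cores. I would then report that these mutants cannot supply an RNA-specific cutoff.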